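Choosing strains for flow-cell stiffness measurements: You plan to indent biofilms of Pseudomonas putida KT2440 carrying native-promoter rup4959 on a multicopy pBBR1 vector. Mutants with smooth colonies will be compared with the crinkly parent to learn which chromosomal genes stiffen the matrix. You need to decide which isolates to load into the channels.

Appearance alone is insufficient, because disabling the plasmid's rup4959 also removes crinkling. Introduce the construct by triparental mating, as reports of rearrangement concern electroporated clones and not conjugated ones.

Check each smooth isolate's plasmid, ideally by sequencing. Passage without selection, pick antibiotic-sensitive colonies and verify curing by extraction. Reintroduce the plasmid by mating and examine at least 50 streaks on selective LB after 48 hours at 30°C, since a single streak can hide a mixed outcome. Load the channels with mutants that are still smooth and whose new plasmid is intact.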